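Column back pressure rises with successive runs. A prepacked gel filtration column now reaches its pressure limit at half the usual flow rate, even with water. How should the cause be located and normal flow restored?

The likeliest cause is a clogged inlet filter or precipitated protein at the top of the bed. First remove the column and run water at the usual flow rate. If pressure remains high, disconnect components from the outlet backwards until it drops, checking the flow restrictor, tubing and inline filter particularly.

If the system is clear, work through the column, staying below its pressure limit:

- Replace the top filter if the design allows, as this is often the whole cure.
- Wash with one column volume of 0.5 M NaOH if the resin permits (never silica), at about a quarter of normal flow and in reverse if the manual allows. Follow promptly with two volumes of water, then buffer until the pH recovers.
- For stubborn protein, try 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight, then repeat the NaOH wash. For lipids, try 30% isopropanol slowly.
- If a gap shows above the bed, it has compressed, so lower the adaptor to meet it.

Afterwards, inject 1 to 2% acetone and compare plate count and peak symmetry with the specification. Replace or repack the column if pressure or peak shape stays poor.

To prevent a recurrence, filter buffers and spin samples for ten minutes just before loading. Cold liquid and 20% ethanol both raise pressure, so roughly halve the flow with either.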